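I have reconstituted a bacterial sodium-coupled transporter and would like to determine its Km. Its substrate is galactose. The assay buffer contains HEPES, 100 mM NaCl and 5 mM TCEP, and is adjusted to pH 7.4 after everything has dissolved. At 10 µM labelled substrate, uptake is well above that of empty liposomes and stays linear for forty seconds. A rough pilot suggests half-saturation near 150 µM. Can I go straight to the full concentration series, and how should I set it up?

Yes, go ahead in your present buffer. An additive becomes a suspected competitor when it is plentiful and shares the substrate's binding groups, as the three carboxylates of TCEP do in a succinate assay. Your substrate is galactose, a neutral sugar recognised through its hydroxyl groups, so that resemblance is absent. You have also set the pH after adding TCEP, which takes care of its acidity.

1. Choose about eight galactose concentrations from 15 µM to 1.5 mM, keeping the sodium gradient the same throughout.
2. Sample at several times within the first thirty seconds, and confirm linearity at both ends of the concentration range.
3. Subtract empty-liposome counts at every concentration.
4. Convert the slopes to moles per second per milligram of protein, allowing for any dilution of the label with unlabelled sugar.
5. Fit v = Vmax × S/(Km + S) by nonlinear regression, where S is the galactose concentration.
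6. Repeat with independent reconstitutions, and report Km with its uncertainty and the sodium concentration used.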